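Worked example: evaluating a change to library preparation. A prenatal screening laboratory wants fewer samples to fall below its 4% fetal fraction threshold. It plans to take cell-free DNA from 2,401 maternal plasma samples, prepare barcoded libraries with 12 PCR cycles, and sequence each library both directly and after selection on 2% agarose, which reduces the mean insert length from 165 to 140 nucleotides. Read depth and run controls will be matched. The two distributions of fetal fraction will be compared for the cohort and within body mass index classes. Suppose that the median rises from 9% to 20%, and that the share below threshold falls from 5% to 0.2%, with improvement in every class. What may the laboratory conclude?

Each library is measured both ways at matched depth, so differences between patients or in sequencing effort cannot explain the shift. The direction also makes physical sense, because placental fragments are shorter on average than maternal fragments and are favoured by selection.

One might ask whether the two distributions conceal samples that get worse. A substantial fall would require a sample's fetal DNA to be longer than its maternal DNA, reversing the usual relationship, or an occasional technical failure. The figures also limit how much this could matter. About 120 samples fall below 4% without selection, and only about five do so with it. Even if all five had been pushed below the threshold by selection, they would be set against about 120 rescued. A hidden subgroup therefore cannot overturn the result the laboratory set out to test. Improvement in every body mass index class further shows that the benefit reaches heavier women, who are most likely to have a low fetal fraction.

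The laboratory may conclude that size selection works for its stated purpose. It raises the median fetal fraction about 2.2-fold, from 9% to 20%, and reduces the share of samples below threshold about 25-fold, from 5% to 0.2%. That amounts to roughly 48 fewer low-fraction results per 1,000 women screened.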